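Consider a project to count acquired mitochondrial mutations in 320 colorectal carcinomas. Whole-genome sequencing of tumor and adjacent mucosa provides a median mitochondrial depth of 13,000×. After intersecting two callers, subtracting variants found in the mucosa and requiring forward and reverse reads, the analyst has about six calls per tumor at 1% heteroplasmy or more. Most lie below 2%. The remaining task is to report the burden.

This concentration near the cutoff warns that the total could be several times too high. Deep coverage makes read fractions precise, but reproducible errors survive it. They can also satisfy both callers and the strand filter while narrowly escaping detection in the mucosa.

Begin with a working threshold of 5%. Retain the existing filters, require less than 1% in the mucosa, and mask positions 513–525 and 3105–3109. Plot these calls by substitution, strand and trinucleotide context. Expect mainly heavy-strand C>T and light-strand T>C. The control region, where the bias reverses, needs its own plot.

Next, draw the same plots for the 3–5%, 2–3% and 1–2% intervals. Rising transversions, particularly T>G, and fading strand bias indicate artifacts. A screen for oxidative C>A alone is insufficient. The T>G pattern rests on limited evidence and its cause is unknown, so inspect every class.

Extend the threshold downward only through intervals that resemble the high set. Otherwise, report the burden above 5%, acknowledge that it omits some real mutations, and label the abnormal lower calls unresolved.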